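A faint band on a blot, I read today, can become as strong as that of a related protein once both genes are moved to another plasmid vector. The first vector's untranslated leader may hamper one coding sequence, though that is unproven. What I take from it is that holding something constant doesn't make its effect equal on everything being compared.

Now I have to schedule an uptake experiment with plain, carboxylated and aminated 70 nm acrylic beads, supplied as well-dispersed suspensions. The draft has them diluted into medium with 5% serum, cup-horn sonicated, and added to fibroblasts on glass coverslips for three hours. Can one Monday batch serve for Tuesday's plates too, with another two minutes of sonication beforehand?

My constant is the sonicator, and the three surfaces correspond to the related proteins. The timetable assumes that ultrasound restores them all to single beads. If it clusters one type instead, I'd deliver a different dose of that type on both days and call the outcome an intrinsic property. Unlike a vector, though, this step can simply be removed.

I have a specific reason for suspicion. In serum-containing medium, aminated polystyrene can aggregate under sonication that suits plain and carboxylated beads. Vortexing leaves it mostly single despite a nearly neutral zeta potential, although it then drifts into small aggregates over a day at 37°C. Acrylic may behave differently.

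Before booking anything, I'll compare vortexed and sonicated aliquots of each type by light scattering, including a medium blank, immediately and after three hours at 37°C. I'll use the mildest handling that gives a main peak near 70 nm and a polydispersity index around 0.2 or below. For now, the schedule will say that aminated beads are diluted and vortexed just before each dosing.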